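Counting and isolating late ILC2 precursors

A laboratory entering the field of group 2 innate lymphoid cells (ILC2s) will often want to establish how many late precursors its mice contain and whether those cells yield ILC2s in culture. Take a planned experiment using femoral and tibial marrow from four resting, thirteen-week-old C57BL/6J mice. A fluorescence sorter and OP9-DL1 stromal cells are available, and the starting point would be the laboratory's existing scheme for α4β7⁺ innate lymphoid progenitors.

A scheme built for uncommitted progenitors does not transfer intact to later stages. In resting adult C57BL/6J marrow, uncommitted innate lymphoid progenitors (ILCPs) are rich in surface α4β7, while early and late ILC2 precursors have little. An α4β7⁺ gate therefore recovers only part of the late population, and removing it is the most important change.

Begin with viable single cells and eliminate those staining for the lineage markers CD3ε, CD4, CD5, CD8α, CD11b, CD11c, CD19, NK1.1, Gr-1, B220 or Ter119. Carry all CD127⁺ CD135⁻ cells forward, acquiring α4β7 for reference only. Next isolate the ST2⁻ IL18Rα⁺ fraction. CD25 should not stand in for ST2, since about five in every hundred ST2⁺ ILC2s would remain. Finally, plot PD-1 against IL17RB. Cells with PD-1 alone are ILCPs, cells with both are early precursors, and cells with IL17RB alone are the late precursors to count and collect.

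There is no dependable general estimate of what an α4β7 gate loses, so its cost has to be measured locally. Using a few mice, set background from fluorescence-minus-one controls, each of which omits a single antibody. ILCPs should be brightly α4β7-positive, and the stain must be corrected if they are not. Then compare late precursor totals before and after applying the exact gate under consideration.

For the functional test, culture the sorted cells on OP9-DL1 for five days. A protocol suitable for ILCPs uses mitomycin C-treated stroma with IL-7 (20 ng/ml) and stem cell factor (50 ng/ml). Late precursors give mainly CD25⁺ ICOS-high ILC2s, and any other outcome calls for a review of the sort and culture. A separately stained portion should be negative for T-bet and RORγt, markers of other innate lymphoid lineages. The assay demonstrates potential, without proving exclusive commitment or ruling out ST2-negative ILC2s in the input.

Reserve the existing scheme for ILCPs, and collect late precursors without the α4β7 gate unless the local comparison shows that it loses few.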